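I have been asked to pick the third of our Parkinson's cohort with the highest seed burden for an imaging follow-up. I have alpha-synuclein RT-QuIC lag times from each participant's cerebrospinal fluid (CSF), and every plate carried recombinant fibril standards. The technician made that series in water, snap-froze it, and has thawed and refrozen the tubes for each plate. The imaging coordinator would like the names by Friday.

First I need new standards, made from concentrated stock in seed-negative CSF, where freezing has no obvious effect. In water, one freeze-thaw can markedly shorten lags, especially in weak standards, and repeats shorten them further. Participants on later plates could therefore read too low and miss selection. That evidence comes from one laboratory, so I'll compare our tubes with fresh water dilutions.

CSF itself can speed or inhibit seeding, so I'll also spike one dose into several donors' negative CSF, alongside water. My ranking will be approximate, with differences inside that spread treated as ties.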